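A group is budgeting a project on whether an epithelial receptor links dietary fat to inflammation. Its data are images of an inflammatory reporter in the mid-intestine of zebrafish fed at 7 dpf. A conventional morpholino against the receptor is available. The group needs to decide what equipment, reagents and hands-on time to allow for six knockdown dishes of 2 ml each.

The budget follows from how the imaged cells encounter oligo.

1. Larvae swallow their medium, so gavage is unnecessary.
2. Specialized mid-intestinal enterocytes pinocytose what arrives, so uptake is local.
3. Endosomal retention is incomplete, so unconjugated morpholino produces useful partial knockdown at an age when egg injection has waned.

Therefore, bathe larvae at 20 µM from 6 dpf, for 24 hours before feeding and throughout the challenge. Amount equals concentration times volume: 20 nmol/ml × 12 ml = 240 nmol per filling, plus equal control oligo. Precedent is sparse, so also fund a knockdown measurement in that segment.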